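A backup can make an essential-looking part seem dispensable. Plant biologists track a silencing RNA between cells by the bleaching that it causes around leaf veins. Mutants with impaired movement can still bleach, probably because the RNA also travels in sap and through a less affected class of channels.

Binding tests have a similar weakness. A fragment of the protein Alix holds its partner, Gag, at two sites. A mutation can break one contact while the other keeps the pair together, so the damage goes unnoticed. Neither test reveals how its positive result came about.

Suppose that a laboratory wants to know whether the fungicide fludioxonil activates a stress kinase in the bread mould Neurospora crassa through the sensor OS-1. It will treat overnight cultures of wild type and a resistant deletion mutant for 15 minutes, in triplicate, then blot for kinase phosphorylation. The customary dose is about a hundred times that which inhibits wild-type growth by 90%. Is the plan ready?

This blot, too, reports an outcome without its origin. The sensor stands where the impaired channels or broken contact stood, and surplus fungicide might supply the backup. If so, the mutant would respond and the sensor would be undervalued.

For these cultures that is a suspicion, but a grounded one. In Aspergillus fumigatus, signaling requires the corresponding sensor at one and ten times the 90% inhibitory dose, yet partly escapes that requirement at a hundred times. Nobody knows the route, so it can't simply be cut.

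The plan therefore needs a dose series. Treat both strains with solvent and all three multiples, assess the sensor at the lowest doses that clearly activate wild type, and report the range over which dependence holds.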